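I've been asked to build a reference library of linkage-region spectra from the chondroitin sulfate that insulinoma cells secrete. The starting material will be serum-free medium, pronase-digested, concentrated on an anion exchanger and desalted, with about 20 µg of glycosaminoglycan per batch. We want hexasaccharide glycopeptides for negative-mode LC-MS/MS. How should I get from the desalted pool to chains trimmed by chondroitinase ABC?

That pool will be only partly purified, and the next step has to work amid whatever remains. A sample's other ingredients can suppress the very response one wants. I'm reminded of antimicrobial screens in which acidic culture supernatants dim a fluorescent reporter and can hide real hits. The mechanism there is unknown, so it only tells me to look at what else is in my tube.

What binds an anion exchanger and is too large to leave during desalting? Nucleic acids fit, and they happen to inhibit chondroitinase ABC. Even overnight, I could end up with mainly octasaccharides, leaving weak or missing entries in my library.

So nuclease goes first. I'll use benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2, then heat-inactivate and ultrafilter before adding the lyase. To judge completion, and for any batch that skips the nuclease, I'll also search for remnants heavier by multiples of 379.1115 Da, with and without extra sulfates.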